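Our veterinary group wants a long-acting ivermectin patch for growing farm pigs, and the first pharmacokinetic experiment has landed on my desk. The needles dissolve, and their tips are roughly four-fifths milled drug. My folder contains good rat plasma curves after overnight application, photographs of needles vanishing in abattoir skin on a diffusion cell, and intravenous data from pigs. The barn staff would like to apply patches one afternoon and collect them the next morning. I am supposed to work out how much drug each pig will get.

Plasma curves after patch removal reflect only the drug that stayed in the animal, and any tip still joined to its backing goes into the waste bag. Tips packed with something as insoluble as ivermectin may need days to hydrate and separate in living pig skin, which is thick and does not sweat under a dressing. Our diffusion cell supplies plenty of water, and rat skin is thin. If I simply trim the rat estimate, I could predict a useful dose when overnight wear leaves almost none.

The water explanation is plausible but unproven, and the limited evidence concerns minipigs. I need to check in our own animals.

First, and above all, I will compare wear times in live pigs with the finished patch and dressing. I'll use 24 and 48 hours, plus 96 hours to look for a plateau. If there is no budget for a pilot, these become arms of the main experiment.

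Second, I'll examine used patches microscopically and measure drug in the patches, dressings and surface wipes. Surviving tips with a large residue will send me toward longer wear. Shallow insertion can look the same, so I'll image the needles in the live skin if I can.

Third, I'll take blood immediately before removal, at close intervals afterward, every day for a week and weekly thereafter. A prompt disappearance would suggest little depot. I won't assume the duration seen in rats.

Fourth, I'll calculate the absorbed fraction as F = (patch AUC / loaded dose) / (intravenous AUC / intravenous dose), where AUC is the area under the plasma curve. Assaying the application sites will show what remains unabsorbed. Subtracting residue from load supplies only an upper bound.

Finally, I'll recommend the shortest wear the pigs tolerate that leaves no tips, a stable residue and continuing exposure. Until then, our assay must handle anything from less than 1% to around 60% delivery.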